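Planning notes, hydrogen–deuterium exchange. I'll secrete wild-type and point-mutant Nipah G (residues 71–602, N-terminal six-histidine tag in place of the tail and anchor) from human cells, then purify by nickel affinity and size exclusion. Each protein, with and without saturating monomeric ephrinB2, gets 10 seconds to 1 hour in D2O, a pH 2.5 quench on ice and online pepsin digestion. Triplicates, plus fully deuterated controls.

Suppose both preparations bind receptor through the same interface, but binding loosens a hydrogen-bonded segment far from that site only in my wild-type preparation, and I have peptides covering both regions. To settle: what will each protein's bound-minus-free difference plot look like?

The obvious reading is that both plots go negative over the binding interface, where ephrinB2 slows exchange, and only wild type goes positive over the distant segment, where weakened hydrogen bonds speed it up.

Could replacing the anchor with a tag undo this? A soluble ectodomain need not move as the membrane-bound protein does, and if it had lost the response, both plots would show only the footprint. But the loosening in this case occurs in the purified wild-type preparation itself, which is the material being labelled. The mutant has the same truncation and tag. The anchor bears on extrapolation to the virion and cannot remove a change that this sample undergoes. Receptor is saturating, and peptides cover both regions.

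The obvious reading holds. Wild type will show negative differences at the interface and positive ones at the distant segment, largest at times when that segment is partly exchanged and fading if both states reach full exchange. The mutant will show the same negative footprint, with the distant peptides near zero.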